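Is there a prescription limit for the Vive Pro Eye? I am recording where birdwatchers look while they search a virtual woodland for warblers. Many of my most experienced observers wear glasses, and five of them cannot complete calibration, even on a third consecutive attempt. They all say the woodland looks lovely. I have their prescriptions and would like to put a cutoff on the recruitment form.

A cutoff could cost you perfectly trackable birders. Look at the rubber flaps along the headset's bottom edge. Glasses often sweep them up against the lenses, where they cover the infrared lights, sometimes without hiding any scenery. Rerunning calibration leaves them right where they were.

Take the headset off, let it warm up to discourage condensation, and put it back on with the flaps turned down, checking that they stay put. This is practical experience with no established success rate, so invite your five back and see. Most should calibrate, but their gaze will still tend to be noisier and further off target.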